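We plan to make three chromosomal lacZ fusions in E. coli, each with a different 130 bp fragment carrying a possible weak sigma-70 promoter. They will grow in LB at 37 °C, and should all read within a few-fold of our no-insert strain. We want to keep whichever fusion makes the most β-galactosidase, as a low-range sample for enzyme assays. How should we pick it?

Readings this close to a control invite the question of whether it is a fair zero. A control with output that the samples lack causes their effects to be underestimated. An empty reporter can indeed read above an inserted fragment's true background, so that subtracting it makes a working promoter vanish. That may well happen with your fragments.

It would matter if you were deciding whether a promoter exists, or how much of the expression it supplies. You are choosing the strain with the most enzyme, whatever drives it, and taking the same number from all three means cannot change their order or the gaps between them.

Run ordinary Miller assays on, say, six independent cultures per strain, grown together and harvested at the same density. Compare the means with their confidence intervals, and keep the highest fusion.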